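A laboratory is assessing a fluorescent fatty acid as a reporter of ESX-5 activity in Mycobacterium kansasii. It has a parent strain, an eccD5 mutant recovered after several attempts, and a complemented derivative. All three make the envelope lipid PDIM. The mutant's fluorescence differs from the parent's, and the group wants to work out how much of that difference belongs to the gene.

First measure ampicillin sensitivity in all three strains together. The reason follows from how the mutant arose.

Where ESX-5 is essential, a leaky outer membrane permits its loss, so recovering a mutant favours already leaky cells. PDIM loss is only one route to leakiness, and detecting PDIM cannot exclude the others.

Ampicillin and the beta-lactamase inhibitor clavulanic acid act in the periplasm, so a disc containing both reports passage across that membrane. Measure inhibition areas, π × (diameter/2)², in at least triplicate. As rough bookkeeping, let P be the parent's area, B the background effect and G the gene effect:

Mutant = P + B + G

Complemented strain = P + B

Complemented minus parent therefore estimates B, provided PE_PGRS secretion is restored. If B clearly exceeds replicate scatter, a secondary defect is likely. Credit eccD5 only with fluorescence changes that complementation reverses, and only in that background.

Applying this to M. kansasii is an extrapolation, so check that the dose separates the parent from a known leaky strain, and corroborate borderline differences with ethidium bromide uptake.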